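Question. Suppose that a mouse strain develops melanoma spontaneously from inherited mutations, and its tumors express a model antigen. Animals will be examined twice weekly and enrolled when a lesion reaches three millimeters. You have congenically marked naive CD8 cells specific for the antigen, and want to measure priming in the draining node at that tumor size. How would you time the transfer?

Model answer. Transferring at the start of an experiment raises the possibility of measuring a reaction to its setup. With intravenously seeded melanoma, day 1 transfers yield good IFNγ production, probably because injected cells die and stimulate antigen-presenting cells. Small established nodules can instead give activation with few effectors, without nodal invasion or progressive growth. That finding varies between laboratories and must be checked in each model.

The proposed artifact, however, requires an injection of tumor cells. These lesions arise in place, and enrollment introduces no debris, so there is nothing to wait out.

Transfer on the day of enrollment, with tumor-free recipients as controls. Read CD69 at 24 hours and IFNγ in parallel mice at five days, and attribute the result to tumors of that size.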